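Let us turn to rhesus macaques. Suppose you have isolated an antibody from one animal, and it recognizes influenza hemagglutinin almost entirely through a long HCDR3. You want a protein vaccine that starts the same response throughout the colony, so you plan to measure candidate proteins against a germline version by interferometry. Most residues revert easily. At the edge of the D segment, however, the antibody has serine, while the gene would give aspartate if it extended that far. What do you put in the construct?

Most of you picked one of those two, but there are twenty candidates. Alignment asks what happened in one cell of one monkey. Every animal you vaccinate trims its gene ends and adds nucleotides afresh, so the colony may favor a third residue. And keeping serine to be safe could make a poor vaccine look adequate.

So go and count. Get deep heavy-chain repertoires from several unexposed macaques. Revert what is clearly templated, then write a pattern from the D motif to the end of HCDR3, keeping the spacing and anchoring that end. Let the disputed position match anything, and leave the V-D junction free. Search loops of your antibody's length first, widening if you find few. Count each clonotype once per animal, and divide each residue's count by the total. Build the most frequent one, even if you expect it to bind worse.

Does it still lead when you drop each animal in turn? If not, call it uncertain. Remember, too, that the evidence behind this approach is thin and human, so test promising proteins against varied natural macaque junctions.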